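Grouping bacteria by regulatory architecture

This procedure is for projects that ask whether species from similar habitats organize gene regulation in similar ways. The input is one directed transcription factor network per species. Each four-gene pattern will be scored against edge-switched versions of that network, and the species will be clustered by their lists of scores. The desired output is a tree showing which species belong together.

A tree built from one randomization per species risks showing sampling accidents as biological groups. In a directed transcription factor network, separate runs of 10,000 can give visibly different histograms for one pattern, and z-score p-values many orders of magnitude apart. This is established for an E. coli subgraph under the switching schedule of NetMODE and Kavosh. Presume neither stability nor failure for your species.

1. Identify the statistic your software tests, and save all counts from every random network. Concentration is count divided by the total of connected four-node subgraphs, so it can fall as count rises. Mixing the two would create false differences between species.

2. Randomize each network four times, using different seeds and 10,000 samples per run. Preserve each node's incoming, outgoing and bidirectional degrees. This step matters most, because it shows how far a score moves when the biology is unchanged.

3. Compare histograms, means, standard deviations and verdicts across runs, separately for count and concentration. Each score is z = (observed − random mean)/random standard deviation, so a shifting background feeds straight into the clustering.

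4. Where runs conflict, first try more switching between samples and compare again, since correlation between successive networks is the likely cause. Mark patterns that still conflict as unresolved.

5. Keep the scores descriptive. Random counts need not be normal, so converting a large z to a tiny p-value is unsafe. Patterns can also be strongly correlated, so several shared patterns are not necessarily several pieces of evidence.

6. Build four trees from count scores and four from concentration scores, one per run. This carries the variation through to the result people will use.

Present both labeled sets of trees with the score ranges. Take forward to the habitat comparison only groups that recur in all four runs without relying on unresolved patterns, and name the statistic supporting each.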